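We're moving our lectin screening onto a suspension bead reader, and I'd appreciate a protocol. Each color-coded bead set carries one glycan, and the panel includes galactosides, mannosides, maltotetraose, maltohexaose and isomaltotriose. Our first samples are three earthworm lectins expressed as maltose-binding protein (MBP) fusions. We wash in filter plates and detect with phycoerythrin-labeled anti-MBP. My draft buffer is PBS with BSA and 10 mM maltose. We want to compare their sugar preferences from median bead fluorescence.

Change the sugar in your buffer to maltotriose. A glycan-coated bead presents a dense ligand surface, just as a printed spot does, and all three fusions could bind your maltotetraose and maltohexaose beads through MBP.

Your maltose exceeds its Kd of roughly 1 µM by about 10,000-fold, but that does not guarantee empty beads. Longer maltodextrins bind the tag more tightly, and antibody bridging probably adds avidity. A competitor raises the apparent single-site Kd by the factor 1 + [competitor]/Kd, using its own Kd. Maltotriose, at about 0.16 µM, gives you roughly sixfold more competition.

1. Prepare PBS at pH 7.4 with 0.1% BSA and **10 mM maltotriose**. If the lectins need calcium, use TBS and add it.
2. Let each fusion stand in this buffer for 15 minutes, with the antibody if you want to precomplex, then add the beads. Maintain 10 mM after mixing and during any later antibody incubation.
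3. Wash twice with 0.01% Tween-20 in buffer and once without detergent, always with **1 mM maltotriose**. Resuspend in the final wash buffer and read promptly.
4. Include wells of MBP alone at matching molarity, with and without maltotriose, detected identically. The maltodextrin beads should fluoresce without competitor and fall to background with it. Watch maltohexaose closely.
5. Check that the antibody still detects MBP with sugar bound, for example using directly immobilized MBP.
6. Should tag binding persist, reduce the protein or increase the wash maltotriose.
7. Assign a glycan to a lectin only when every replicate well is positive and the blocked tag wells are negative.

These amounts rest on limited slide-based evidence, weakest for the washes, so run the control wells first to validate them on beads. Also leave α-glucan specificity open if those beads are dark, because maltotriose might inhibit the lectins themselves. A differently tagged or cleaved protein would answer that question.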